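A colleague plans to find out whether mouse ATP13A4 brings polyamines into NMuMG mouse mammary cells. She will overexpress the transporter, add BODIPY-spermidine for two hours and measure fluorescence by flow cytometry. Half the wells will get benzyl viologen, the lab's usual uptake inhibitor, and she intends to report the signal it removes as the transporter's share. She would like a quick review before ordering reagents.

Add an inactive-mutant line, and try methylglyoxal bis(guanylhydrazone), or MGBG, alongside benzyl viologen before choosing a blocker. Her subtraction could make a working transporter look idle. Human ATP13A4 raises labeled polyamine uptake at least tenfold when overexpressed in MCF10A cells, yet benzyl viologen removes no detectable part of that signal, despite lowering native uptake in MCF7 cells. MGBG, a spermidine analog, does reduce uptake in those overexpressers. Neither result can be assumed for a mouse protein in mouse cells.

She should pretreat wild-type and mutant overexpressers with vehicle, 10 µM MGBG for 30 minutes, or 1 mM benzyl viologen for 90 minutes, then give 1 µM probe for two hours. She should also monitor viability and run MCF7 cells to confirm both stocks.

The wild-type minus mutant gap is the transporter's share, and it must be clear with vehicle before either drug is judged. If benzyl viologen clearly narrows it without harming cells, she should keep it, since MGBG also inhibits polyamine synthesis. If only MGBG does, she should switch. If neither does, she should base her report on the mutant comparison.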